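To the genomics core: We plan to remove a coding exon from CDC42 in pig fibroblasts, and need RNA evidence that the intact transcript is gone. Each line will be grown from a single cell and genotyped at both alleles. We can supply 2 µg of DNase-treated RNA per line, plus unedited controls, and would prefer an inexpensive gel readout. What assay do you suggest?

Reply: Stray unedited cells are the common concern, but your genotyped clones cover that.

A gel, though, reports only mobility, and relatives that migrate together merge into one signal. On enzyme activity gels, a mouse cell's own SOD1 runs so near introduced EGFP-tagged SOD1 that its activity is credited to the newcomer.

Your cells might have their own background source in a retrocopy, a spliced mRNA reinserted elsewhere, which would make good lines look unedited. Transcribed copies give full-sized RT-PCR bands in mouse Rap1a nulls, despite a primer in the deleted exon and clean no-RT controls. We don't know whether pig CDC42 does likewise.

We suggest first searching pig assemblies with the spliced sequence. We'll then design RT-PCR from the deleted exon across a restriction site that any copies lack. With pure parental product confirming complete digestion, fragments should appear in controls and disappear in nulls. We'll clone and sequence any remaining product.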